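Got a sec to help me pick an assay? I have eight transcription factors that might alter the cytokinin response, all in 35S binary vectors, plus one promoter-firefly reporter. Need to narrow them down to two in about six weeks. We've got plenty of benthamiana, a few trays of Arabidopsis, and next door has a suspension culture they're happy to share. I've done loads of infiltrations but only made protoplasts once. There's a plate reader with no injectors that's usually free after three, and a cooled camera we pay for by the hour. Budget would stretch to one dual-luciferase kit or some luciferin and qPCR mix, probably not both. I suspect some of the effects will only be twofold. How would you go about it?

I'd infiltrate benthamiana and buy the dual-luciferase kit, since an internal control helps with twofold effects. Choose a glow version, such as Dual-Glo, which needs no injectors. You'll also need to borrow a 35S-Renilla binary if your reporter lacks one.

Spend the first week confirming that the reporter responds to cytokinin. Start with final OD600 values of 0.2 for reporter, 0.4 for effector or empty vector, and 0.05 for Renilla. After two days, float discs on mock or 0.1, 1 and 10 µM trans-zeatin for six hours, then freeze, grind and assay. Pick a submaximal dose so that you can see shifts either way.

Screen all eight in weeks two to four, with and without hormone, using six plants per factor in two independent batches. Put an empty-vector patch on every leaf and compare within leaves, because leaf variation can hide twofold effects. Check that the kit covers roughly 400 wells, testing smaller volumes if necessary, and watch for factors that change Renilla itself. Retest the best three in the remaining fortnight.

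If you can't get Renilla, buy luciferin and read live discs in white plates with more replicates. I'd only switch to Arabidopsis protoplasts if the reporter won't respond in benthamiana.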